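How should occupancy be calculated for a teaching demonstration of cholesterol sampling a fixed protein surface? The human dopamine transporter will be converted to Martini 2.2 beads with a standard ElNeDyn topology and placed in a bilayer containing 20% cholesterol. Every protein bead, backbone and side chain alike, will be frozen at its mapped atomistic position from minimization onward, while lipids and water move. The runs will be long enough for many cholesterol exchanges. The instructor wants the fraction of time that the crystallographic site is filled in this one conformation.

Let h equal 1 in a frame where cholesterol fills the site and 0 otherwise. Over N equilibrated frames, the occupancy is P = Σh/N.

If a nearby side chain can face either inward or outward, the frames fall into two groups. Writing f for the inward fraction gives

P = fP(in) + (1 − f)P(out),

where P(in) and P(out) are the occupancies within each group.

The second term matters in mobile monoamine transporters simulated with Martini 2.2 and the ElNeDyn network alone. There a core-facing tyrosine, Y274 in this protein, swings into the membrane, and cholesterol binding changes considerably. Modeling the inward state then calls for restraining that residue and reporting results with and without the restraint.

In this demonstration, however, the side-chain beads are frozen along with the backbone. Whatever drives the swing in a mobile protein, these coordinates cannot change. Thus f = 1, and P = P(in), which is exactly what the instructor wants.

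Count the occupied frames, divide by N, and present the result as the occupancy of that fixed conformation.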